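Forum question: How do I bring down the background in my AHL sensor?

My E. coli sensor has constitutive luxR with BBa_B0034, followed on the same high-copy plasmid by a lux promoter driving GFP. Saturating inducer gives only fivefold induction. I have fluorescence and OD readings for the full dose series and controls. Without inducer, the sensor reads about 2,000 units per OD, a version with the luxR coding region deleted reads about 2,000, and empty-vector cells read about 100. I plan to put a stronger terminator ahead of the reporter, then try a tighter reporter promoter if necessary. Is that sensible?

Best answer: Yes, go ahead in that order.

In constructs like this, background often comes from having far too much activator. A strong promoter, strong ribosome-binding site and high copy number can supply enough protein to activate transcription without ligand. Cutting its translation about a hundredfold can then reduce leak and even raise induced output, at the price of needing more inducer. But that kind of leak disappears when the activator is removed. Your deletion is just as bright as the uninduced sensor, so LuxR is not causing your background. Leave its ribosome-binding site alone for this repair.

1. Insert a strong double terminator between luxR and the reporter promoter. Transcription from the constitutive promoter may be running on into GFP.

2. Measure the old and new plasmids without inducer, alongside empty-vector cells, at similar growth stages. A drop points to readthrough.

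3. If substantial background remains, delete the reporter promoter in a control copy of the new plasmid. If that removes the signal, try reporter promoters with less basal activity. Otherwise, look for remaining readthrough or an unintended promoter near GFP. Keep GFP translation constant throughout.

4. Run a full dose series on each candidate. Subtract medium blanks, divide fluorescence by OD, and subtract the empty-vector value. Fit S = b + (a − b)c^h/(EC50^h + c^h), where c is inducer concentration, b is baseline, a is the plateau, EC50 is the half-maximal concentration and h is the Hill coefficient.

5. Inspect a and b separately, because a quieter promoter may also give less output. Keep the design with the highest S(c)/b at your working dose.

6. Confirm that its baseline is distinguishable from empty-vector fluorescence before quoting a ratio. Dividing by nearly zero can make any sensor look excellent.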